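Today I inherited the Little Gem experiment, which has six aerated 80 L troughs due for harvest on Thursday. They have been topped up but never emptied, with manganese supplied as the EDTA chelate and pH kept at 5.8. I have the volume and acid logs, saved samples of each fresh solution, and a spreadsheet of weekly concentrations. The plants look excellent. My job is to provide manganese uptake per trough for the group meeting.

Above all, I need to get the plants weighed and analyzed before anyone throws them out. The spreadsheet only tells me what left the water. With manganese, the lettuce might contain all of that or less than half, and neither EDTA, steady pH nor healthy growth tells me which.

On Thursday I will split each trough's plants into young leaves, mature leaves and roots, dry them to constant weight, and submit each fraction separately. Sampling just the hearts would bias me low, since older leaves can carry two to six times the concentration. It would be tempting to explain any shortfall as root storage, but roots can hold very little even when the gap is large.

For each fraction, I will multiply kilograms of dry matter by mg/kg of manganese. The sum is the uptake I will present.

Then I need the budget. I will have the saved fresh solutions analyzed, since they may differ from the recipe, and add up the initial fill, top-ups and anything contributed by the acid. I must also measure the final volume and sample it before the troughs are cleaned. Recovery is uptake plus final concentration times final volume, all divided by total input. I will calculate it for potassium, magnesium and calcium as well.

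If those land between 90 and 110% and manganese is low, I will call the difference unaccounted for. Precipitation or microbial oxidation would only be a guess, although analyzing an acid rinse of the trough walls might help locate it. If everything is off together, I will recheck volumes and drying. If one element exceeds 110%, I will look for an excess in the fresh solution.

If the tissue results are late, my slide will show depletion labeled as an upper bound. I will not halve it or borrow a published leaf concentration, because both the gap and the tissue levels vary widely. I will repeat the budget on our next crop.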